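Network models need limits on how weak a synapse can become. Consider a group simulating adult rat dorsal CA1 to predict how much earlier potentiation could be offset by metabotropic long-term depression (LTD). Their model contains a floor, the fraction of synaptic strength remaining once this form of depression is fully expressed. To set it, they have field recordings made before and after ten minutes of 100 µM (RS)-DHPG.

A floor taken from these recordings will be too high, leaving the model with about half the range of depression it should have. Although 100 µM nearly saturates receptor assays, LTD has an EC50 near 120 µM in dorsal tissue and approaches its limit only at about 1 mM.

The parameter therefore requires new recordings. Expose matched slices to vehicle or one of 10, 30, 100, 300, 1,000 and 3,000 µM. Express LTD as the percentage reduction in the gradient relating EPSP slope to fibre volley amplitude after 40 minutes of washout. Fit LTD = M × C^h / (EC50^h + C^h), with C as concentration and h unconstrained. The floor is then 1 − M/100.

Adopt this value only if M is precisely estimated and 3 mM adds little to 1 mM. Unchanged volleys and blockade by mGlu1 and mGlu5 antagonists together are needed to exclude nonspecific suppression. The concentration guidance has a narrow basis, so models involving repeated induction, longer times or other ages need the plateau measured under those conditions.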